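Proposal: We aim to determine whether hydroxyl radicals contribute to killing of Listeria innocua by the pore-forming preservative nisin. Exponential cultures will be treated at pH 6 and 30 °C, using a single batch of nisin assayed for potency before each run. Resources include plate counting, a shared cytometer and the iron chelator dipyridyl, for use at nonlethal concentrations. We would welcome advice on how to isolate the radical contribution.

Review: Variable nisin activity would ordinarily be my concern, but the potency assays answer it. I would concentrate on the need to remove one source of injury while another continues. A reagent's effects on unstressed cells are a poor guide in that setting, because the combination may have a toxicity of its own.

With dipyridyl as the reagent and nisin perforating the membrane, added toxicity could obscure any benefit. You might then attribute all the killing to pores without ever having reduced radicals.

In E. coli, a dose of dipyridyl that costs no viability can intensify the radical signal, DNA breakage and killing produced by a membrane-active compound. Other laboratories report rescue with different agents, so this is only a possibility in Listeria, and the proposal should test it.

Please include vehicle and nisin at 0, 250 and 500 µM dipyridyl, confirming tolerance, in at least three independent cultures. Accompany every count with cytometry using the radical probe hydroxyphenyl fluorescein and a dye-free control. State that absent rescue will be considered inconclusive unless fluorescence falls in cells receiving both agents. Budget also for a chelator-free comparison of killing and fluorescence with and without oxygen, using anaerobically grown inocula and purged broth.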